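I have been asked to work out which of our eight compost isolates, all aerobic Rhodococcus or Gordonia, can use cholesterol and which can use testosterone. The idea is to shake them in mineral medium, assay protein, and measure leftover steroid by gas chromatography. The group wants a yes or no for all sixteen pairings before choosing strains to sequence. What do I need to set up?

A quick table from one medium could say "no" beside a perfectly capable degrader. Some actinobacteria need tyloxapol to metabolize cholesterol, some need methyl-β-cyclodextrin, and others take either or manage without. I expect this less often with testosterone, but I can't infer one steroid from the other. A strain that handles cholesterol unaided can still need cyclodextrin for testosterone.

So my main job is to give each pairing three chances: no carrier, cyclodextrin and tyloxapol. I'll begin with 1 mM steroid, using 1% cyclodextrin or 0.1% tyloxapol. Those amounts aren't optimized, so I'll first grow each isolate with each carrier on something it is known to eat, and cut the dose if it struggles.

Shaker space is tight. I'll run the tyloxapol set first and move only the negatives into the other two media. Once a pairing is reproducibly positive against its controls, it is finished.

Every condition needs duplicates, a steroid-free culture and an uninoculated flask, all with the same medium and carrier. Alongside the protein assay, I'll extract entire cultures and look for both steroid and metabolites. Sampling just the liquid would make crystals and steroid stuck to cells look consumed.

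Anything negative three times gets another round with an extra organic substrate, again in all three media. Some strains remove cholesterol only when they have both the extra food and a carrier.

I'll need two columns for the answers. Removal in supplemented cultures goes under metabolism. To tick growth, I need unsupplemented cultures that remove steroid and gain more protein than their steroid-free partners, since cells might feed on the carrier. If only a carrier flask works, I can say the carrier helped, though that won't tell me how.

I'll give the group each positive with its recipe, and mark pairings that fail all six conditions as not detected in those conditions.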